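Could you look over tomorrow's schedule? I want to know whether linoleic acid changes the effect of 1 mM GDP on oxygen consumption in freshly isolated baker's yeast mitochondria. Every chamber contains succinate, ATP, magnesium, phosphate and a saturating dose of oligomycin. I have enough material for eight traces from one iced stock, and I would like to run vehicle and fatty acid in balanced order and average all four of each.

Your schedule is fine. The first GDP trace needs separate handling when ADP made by nucleoside diphosphate kinase drives phosphorylation, because that stimulation can fall sharply after the opening run. Your oligomycin blocks ATP synthase in every chamber, so that stimulation cannot occur. GDP may instead lower respiration slightly.

Run vehicle, fatty acid, fatty acid, vehicle, and then the same block with the roles swapped. Subtract each trace's baseline from its rate after GDP, and compare the group means using all eight traces. The balanced order handles ordinary aging.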